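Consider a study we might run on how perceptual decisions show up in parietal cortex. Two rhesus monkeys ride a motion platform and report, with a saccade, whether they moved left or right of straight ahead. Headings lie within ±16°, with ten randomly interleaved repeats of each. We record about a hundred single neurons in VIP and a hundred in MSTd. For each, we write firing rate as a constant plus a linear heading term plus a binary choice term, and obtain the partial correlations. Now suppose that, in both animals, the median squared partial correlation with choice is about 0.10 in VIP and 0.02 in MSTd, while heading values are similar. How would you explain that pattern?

Heading drives spikes, you count them, and the regression divides their variance among heading, choice and residual. Anything the straight line misses can enter the choice term if it resembles the monkey's choices. Because choice is a sigmoidal function of heading, saturating tuning could do this. However, broad heading tuning is usually close to linear over ±16°, and symmetric curvature mostly ends up in the residual. VIP would need much more step-like tuning than MSTd to produce a fivefold gap, which seems unlikely. Refitting with heading as a categorical variable would check this.

Squaring also turns sampling noise into positive values. With roughly a hundred trials per neuron, the null median is about 0.005, far below VIP's value, although it is a noticeable share of MSTd's.

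Finally, spikes related to the saccade could enter the count, so use a stimulus-period window that ends before the response.

The likeliest explanation is that VIP really carries more choice-related activity, while MSTd mainly reflects the stimulus, with comparable heading signals in both. Decision-related feedback or response preparation could supply VIP's extra component, especially if choice and heading preferences often disagree within neurons. The pattern does not establish that VIP drives the decision more strongly, which would require perturbing it.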